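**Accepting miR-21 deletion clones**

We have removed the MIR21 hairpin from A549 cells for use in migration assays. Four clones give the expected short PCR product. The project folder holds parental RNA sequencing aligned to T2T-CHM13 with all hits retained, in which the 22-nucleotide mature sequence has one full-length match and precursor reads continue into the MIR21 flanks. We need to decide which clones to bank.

The single match in a complete assembly, backed by precursor reads from that locus, makes this a routine knockout. Extra sources are a concern when a short RNA also matches ribosomal DNA, which older assemblies mostly omit. That applies to miR-1275 and miR-4466, although evidence that the repeats supply their mature forms is mixed and needs checking by measurement after deletion. Our sequence has no such match, so use the standard procedure.

1. Sequence the deletion junctions, because band size does not show exactly what was removed.
2. Run a PCR inside the deleted interval, because an intact or inverted allele may remain.
3. Measure mature miR-21 beside parental RNA, normalising to a stable small RNA, because the migration experiment depends on losing the product. Expect it to disappear.
4. Include a synthetic RNA pool without miR-21, because this defines the assay background.
5. Bank at least two independent clones that read at background, so that a clonal quirk is less easily mistaken for a phenotype.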